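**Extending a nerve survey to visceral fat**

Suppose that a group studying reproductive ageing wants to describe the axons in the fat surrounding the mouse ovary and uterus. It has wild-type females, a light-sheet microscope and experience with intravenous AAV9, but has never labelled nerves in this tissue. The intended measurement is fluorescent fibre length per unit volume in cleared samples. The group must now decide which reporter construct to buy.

Most people would order hSyn1-GFP, expecting bright neurons against dark fat. In inguinal white fat, however, systemic AAV9-hSyn1 can bypass the tyrosine hydroxylase (TH) and CGRP populations, although most nerves there are synapsin-positive. Anti-GFP staining does not bring them into view. A similar failure in visceral fat could be mistaken for scant innervation.

Make EF1α the first candidate, since in the inguinal depot it reaches both populations with less off-target glow than CAG. Deliver 1e12 vector genomes retro-orbitally, allow four weeks, and collect the inguinal pad as a reference alongside the visceral sample. Stain both for GFP, TH and CGRP, with saline-injected tissue as a blank. For each marker, find the share of axon length carrying GFP in bundles, near vessels and in parenchyma, avoiding fluorescent cells. Accept a vector only if both classes are represented.

Do not skip this check. The inguinal evidence is limited, results differ between groups, and the ranking may change with tissue, as hSyn1 has reportedly worked in brown fat.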